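Dear student,

Read hastily, a trawler's track can show one enormous voyage where there were two. Software ends a trip only when a position falls inside port, and transmitters sometimes go silent there, so real landings vanish.

Likewise, someone listing only perfect matches to an antibody's advertised sequence motif misses sites that it recognises through partial matches. Mutate the one perfect site, and the band can persist. Both rules demand something that certain real cases lack. Now to your project.

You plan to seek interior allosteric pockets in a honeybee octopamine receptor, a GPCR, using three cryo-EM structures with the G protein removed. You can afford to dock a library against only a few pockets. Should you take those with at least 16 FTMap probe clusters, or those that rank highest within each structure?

Sixteen clusters is your port boundary, and a modestly scoring pocket is your silent landing. I suspect you would discard usable sites, though I can't promise that insect receptors behave like the familiar ones.

Take the second way. That threshold comes from soluble proteins, and GPCR allosteric pockets bind potent ligands with just 7 to 13 clusters, probably partly because other cavities compete for probes. Keep anything in the top three of FTMap or FTSite in any structure, and sum adjacent hot spots before rejecting a pocket. First try this on related receptors with known modulators, where it should place a hot spot within 5 Å of the removed ligand.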